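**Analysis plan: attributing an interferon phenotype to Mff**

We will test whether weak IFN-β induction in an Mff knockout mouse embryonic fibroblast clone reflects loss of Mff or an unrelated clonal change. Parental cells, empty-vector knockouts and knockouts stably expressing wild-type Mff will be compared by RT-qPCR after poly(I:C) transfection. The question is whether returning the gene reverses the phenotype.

Because the add-back is stable and wild type, failure to rescue would not exclude Mff. In knockout fibroblasts, Mff expressed this way can be disabled for antiviral signaling by heavy S146 phosphorylation. Protein abundance and mitochondrial fragmentation will therefore not count as validation.

**Primary outcome.** We will measure IFN-β mRNA 8 h after transfecting 1 µg/mL low-molecular-weight poly(I:C), when the knockout deficit is strong. Induction will be calculated as 2^(−ΔΔCt), using a reference gene and each line's unstimulated wells. Rescue requires induction clearly above the empty-vector knockout's and shifted toward the parental value.

**If the stable line fails.** We will blot phosphorylated and total Mff, using parental cells given 2 mM AICAR or 20 µM compound C for 2 h as high and low references. No phosphorylation threshold has been established, so the blot will serve only for diagnosis. We will repeat the assay with transient wild-type Mff or stable S146A, each of which restores the response lost with Mff.

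**Decision.** We will attribute the phenotype to Mff loss if any of these add-backs reproducibly rescues.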